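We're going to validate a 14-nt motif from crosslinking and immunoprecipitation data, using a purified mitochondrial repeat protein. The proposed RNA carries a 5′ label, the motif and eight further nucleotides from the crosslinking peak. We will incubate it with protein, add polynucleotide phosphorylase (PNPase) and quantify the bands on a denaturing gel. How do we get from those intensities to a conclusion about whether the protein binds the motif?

A hasty reading would equate an empty lane with a false motif. To see the error, follow the signal.

1. Let A be the full-length intensity with protein but no PNPase. It already reflects losses to nucleases in the preparation.
2. Let B be that intensity with both present. Survival is S = B/A.
3. Provided that equal-mass BSA and nonbinding RNA controls are fully digested, S clearly above zero indicates specific protection, as does a protein-dependent fragment.
4. Protection requires both binding and resistance to digestion. A short site with an 8-nt tail can bind yet be degraded, so S near zero does not imply absent binding.
5. Removing flanking nucleotides can reveal protection, though outcomes vary from lab to lab. Therefore measure S side by side for the proposed RNA and an otherwise identical one ending 0–1 nt after the motif.

Specific protection of either RNA supports the motif, and you should continue with that substrate. If neither is protected, keep the motif as a candidate and test binding directly by gel shift.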